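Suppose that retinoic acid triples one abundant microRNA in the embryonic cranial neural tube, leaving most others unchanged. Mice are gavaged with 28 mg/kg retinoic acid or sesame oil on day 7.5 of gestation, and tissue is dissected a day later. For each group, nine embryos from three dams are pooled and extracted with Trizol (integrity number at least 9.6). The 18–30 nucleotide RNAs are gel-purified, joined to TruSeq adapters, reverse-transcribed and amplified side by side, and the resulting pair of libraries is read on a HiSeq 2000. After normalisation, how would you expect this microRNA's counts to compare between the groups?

TruSeq small RNA chemistry was designed for animal microRNAs of about 22 nucleotides, with a 5′ phosphate and an accessible 3′ hydroxyl, in RNA containing few degradation fragments. Mouse neural tube microRNAs have those ends, and the high integrity indicates little competing debris.

Ligation and amplification can favour one sequence over another many times over. Here, however, the same sequence is compared between libraries made side by side, so its bias largely cancels. An abundant microRNA yields many thousands of reads, and residual preparation noise, roughly tens of percent, is far short of threefold. One library per group prevents an estimate of biological variance but does not change the expected ratio.

Normalisation can compress the increase because the microRNA contributes to the total. If it initially holds a fraction f of reads, total-count scaling gives a ratio of 3/(1 + 2f), which is about 2.9 at 1% and 2.5 at 10%. It would need a quarter of all reads for the ratio to fall to two.

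The treated library should therefore show roughly three times the control counts, slightly less with reads-per-million scaling and close to threefold with median-ratio normalisation, while most other microRNAs remain near one.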